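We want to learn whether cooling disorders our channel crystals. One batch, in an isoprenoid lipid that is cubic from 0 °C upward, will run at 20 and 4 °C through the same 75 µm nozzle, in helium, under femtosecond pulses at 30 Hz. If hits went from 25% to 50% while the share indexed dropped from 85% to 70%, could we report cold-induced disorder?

Radiation damage would be many readers' first objection, but femtosecond pulses largely outrun it. The difficulty is that your treatment reaches the carrier as well as the specimen. A carrier that flows differently can deliver more objects at once, and an analysis expecting one at a time then fails on perfectly good objects. Your indexing program could thus reject pairs of healthy crystals, which you would count as disordered.

Those numbers would not support the claim. Chilled cubic phase probably stiffens, and it can widen and form lumps rather than break off, lengthening the beam path enough to double hits. With random dispersal, the single-crystal share at hit fraction H is −(1 − H)ln(1 − H)/H. At 50% hits that is 69%, enough to explain your whole drop, while indexed frames would have risen from 21% to 35%. Measure stream widths with the beam on, search rejected hits for overlapping lattices, and judge disorder from merging statistics on equal numbers of patterns.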